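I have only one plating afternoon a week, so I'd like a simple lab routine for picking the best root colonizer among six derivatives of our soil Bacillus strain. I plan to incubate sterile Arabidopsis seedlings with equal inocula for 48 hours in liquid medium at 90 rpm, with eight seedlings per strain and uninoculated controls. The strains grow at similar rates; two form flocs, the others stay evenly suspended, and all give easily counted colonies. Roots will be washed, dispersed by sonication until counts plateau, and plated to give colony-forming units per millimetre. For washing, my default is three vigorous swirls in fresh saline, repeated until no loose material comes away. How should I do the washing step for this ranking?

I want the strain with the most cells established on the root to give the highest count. Similar growth rates and sonication to a plateau help, but I only count what survives the wash, so I need to know whether established cells could be among the material I call loose. My two floc formers stick to each other and may pile up on the root in masses that vigorous swirling tears away. They would also shed most visibly, so my stopping rule would keep washing them after the other four had finished. Eight seedlings would just repeat that bias.

Some flocs might merely be snagged, and I can't reason out which effect is larger. It takes experimental data to say, and the modest amount available for aggregating Bacillus points to undercounting: thick root biofilms come off readily, so an excellent colonizer can give an ordinary count.

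I'll replace the swirls with two slow dips in fresh saline for every root, with no repeats, and sonicate whatever still clings. I'll also image spare roots from each strain before and after rinsing, which needs no plates. Where the pictures show heavy losses, I'll regard the count as a lower bound. Before rejecting such a strain, I'll put its colonized seedlings beside sterile ones for 48 hours, do the same for the apparent winner, and compare counts on the new roots.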